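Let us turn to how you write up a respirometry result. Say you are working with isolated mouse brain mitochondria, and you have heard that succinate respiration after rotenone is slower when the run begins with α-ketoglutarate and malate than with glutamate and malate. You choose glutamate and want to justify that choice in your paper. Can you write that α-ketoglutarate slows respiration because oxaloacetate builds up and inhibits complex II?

No, that sentence goes too far. You can state outright that the α-ketoglutarate start lowers the rate, by about 40% or more despite rotenone, and can hide group differences. You can also state that oxaloacetate inhibits succinate dehydrogenase. But its accumulation here is only a candidate explanation, alongside α-ketoglutarate competing with succinate for transport. Switching to glutamate would help under either, so its success cannot pick between them.

Keep your glutamate/malate start, run α-ketoglutarate separately, and justify the choice by the effect itself, offering both causes as possibilities.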